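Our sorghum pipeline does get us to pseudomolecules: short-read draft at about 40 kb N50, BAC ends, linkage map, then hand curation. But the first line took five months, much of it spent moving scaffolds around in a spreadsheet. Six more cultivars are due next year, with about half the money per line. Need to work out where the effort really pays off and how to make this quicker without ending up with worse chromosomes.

I would stop building each line from scratch. Sorghum cultivars are largely collinear, so order the six against a reference with RagTag, using BTx623 or your curated line, and drop new BAC ends and per-line maps. BAC pairs skip over 40 kb neighbours and leave interleaved chains, which probably caused much of the spreadsheet work. The reference supplies those missing local links for free. Borrow order and orientation, never bases, so that cultivar differences stay real.

Put the money into contig length. Get a quote for 25 to 30 times HiFi coverage, about 20 Gb per line. Assembled with hifiasm, that usually gives contigs of many megabases and few joins to review. If it is too expensive for all six, use it on the most divergent or important lines. Short-read drafts will serve for gene content in the rest, but their order will largely be borrowed.

The main risk is forcing real rearrangements into reference order. Break contigs only where reads show a misjoin, check against your existing map, and reserve Hi-C for lines with large unresolved conflicts, especially around centromeres, where linkage tells you little.

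Script the workflow, keep edits in AGP files, and limit curation to about a week per line, covering wrong chromosome assignments, conflicts above roughly 500 kb and loci you care about. First, run your original draft, from before BAC linking, through RagTag against BTx623. Only then add the existing BAC ends and map, and compare it with your curated version. That shows cheaply which manual decisions mattered. Then pilot one new cultivar before committing the remaining budget.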